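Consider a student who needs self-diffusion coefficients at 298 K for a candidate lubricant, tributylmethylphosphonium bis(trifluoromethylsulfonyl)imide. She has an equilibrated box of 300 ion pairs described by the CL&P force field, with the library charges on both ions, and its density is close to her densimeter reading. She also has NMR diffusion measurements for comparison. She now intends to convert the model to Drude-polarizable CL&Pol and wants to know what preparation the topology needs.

Before adding polarizability, check which anion is present. Inherited charges are a known hazard for phosphonium tetracyanoborates. There, CHELPG electrostatic potential charges can look reasonable in CL&P, yet cause anion aggregation and roughly four- to sevenfold slower diffusion once Drude particles are added. That case calls for atomic dipole moment corrected Hirshfeld (ADCH) charges, with Lennard-Jones scaling confined to cation–anion interactions.

This student's anion is bis(trifluoromethylsulfonyl)imide, whose established model is acceptable without that change. ADCH has not been shown to be generally superior, so she should keep the library charges and convert as usual.

She adds Drude particles so that each core and its Drude sum to the original atomic charge, and applies the standard Thole damping. She then scales the Lennard-Jones well depths according to the normal CL&Pol procedure, which avoids counting induction twice. After equilibrating at constant pressure, she obtains each diffusion coefficient as one sixth of the long-time slope of the mean squared displacement. Finally, she compares both density and diffusion with her measurements, as she would for any new model.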